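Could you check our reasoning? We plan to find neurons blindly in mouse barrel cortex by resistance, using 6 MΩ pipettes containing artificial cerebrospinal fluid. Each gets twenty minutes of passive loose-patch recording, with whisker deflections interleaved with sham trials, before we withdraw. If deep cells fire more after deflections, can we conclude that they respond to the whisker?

Drifting anaesthesia is the usual concern, but your interleaved shams cover it.

A sodium-rich pipette pressed against an unseen mouse neuron does recall a trap in plasmid electroporation. There, cells are detected normally but fail to label, so potassium gluconate internal solution is the default. The suggested, untested explanation is that external fluid upsets ion gradients once pulses have made the membrane permeable.

That requires an opened membrane, and you are only listening. Your neurons stay intact, facing much the same ions as always, and you need no later expression from them.

So yes, a consistent increase over sham trials would show a whisker response. Keep the artificial cerebrospinal fluid, approach slowly until resistance rises, release the pressure, and record once the spikes are stable.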